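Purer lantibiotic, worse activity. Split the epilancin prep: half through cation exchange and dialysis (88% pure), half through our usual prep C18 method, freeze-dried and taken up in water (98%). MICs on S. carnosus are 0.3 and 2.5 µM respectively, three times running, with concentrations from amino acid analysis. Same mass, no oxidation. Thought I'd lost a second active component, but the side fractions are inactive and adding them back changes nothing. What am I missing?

My best bet is trifluoroacetate, assuming your C18 method uses TFA. It stays paired with basic residues through freeze-drying and can make epilancin look much weaker, whereas cation exchange removes it.

Dissolve some C18 material in 2 mM HCl (much stronger acid can damage dehydroamino acids), freeze and lyophilize overnight to drive off TFA. Do at least three rounds, then dissolve in water, requantify and test beside unexchanged material. If activity returns, make this routine.

Otherwise, suspect aggregation during drying, which amino acid analysis and mass would miss. Spin the stock at 20,000 g for 20 minutes and quantify the supernatant. Small aggregates won't pellet, so also retest powder dissolved in DMSO (below 1% final). Freeze-drying some ion exchange material from your HPLC solvent, alongside an undried control, tests the whole workup.

Next comes adsorption. Dilute both preps in polypropylene using 0.01% acetic acid with 0.2% BSA, and see whether the gap closes.

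For the next batch, you could also capture the C18 pool on your cation exchanger and dialyse, which avoids drying and removes TFA too.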